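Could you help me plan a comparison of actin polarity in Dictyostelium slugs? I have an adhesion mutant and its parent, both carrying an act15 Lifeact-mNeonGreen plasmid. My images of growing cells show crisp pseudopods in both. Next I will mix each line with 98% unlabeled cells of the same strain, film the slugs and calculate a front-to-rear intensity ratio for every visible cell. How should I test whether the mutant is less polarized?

When its own C-terminus is free, mNeonGreen can shine in growing Dictyostelium yet lose most of its fluorescence by the slug stage. Your ratios could therefore come from dim cells or an unrepresentative bright minority, and dilution would hide that.

1. Rebuild the probe as mNeonGreen, linker, Lifeact, stop codon. This matters more than the statistical test.
2. Develop both strains without unlabeled cells and confirm widespread labeling.
3. Check the benefit yourself, since laboratories report mixed results. Compare both orientations and an Achilles fusion with matched vector, promoter and settings. Achilles generally stays bright in slugs, but needs validating with Lifeact.
4. Measure growing cells and both ends of about ten slugs per construct. Subtract background, then divide the slug median by the growing-cell median. Reject constructs far below Achilles.
5. Look for aggregates and confirm the pattern with phalloidin.

Then dilute and film. Average the log front-to-rear ratios within each slug, and compare genotypes across independent experiments, treating slugs as replicates and day as a block.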